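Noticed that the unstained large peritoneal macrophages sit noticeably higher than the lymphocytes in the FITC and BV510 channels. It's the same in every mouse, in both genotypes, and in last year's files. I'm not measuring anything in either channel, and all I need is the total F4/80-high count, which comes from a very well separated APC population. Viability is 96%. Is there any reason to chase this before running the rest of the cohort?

No, go ahead with the cohort. Large peritoneal macrophages are naturally much more autofluorescent than lymphocytes, largely because of their flavins and lysosomal contents, and FITC and BV510 are just where that shows most. Seeing it in every mouse, both genotypes and last year's files, with 96% viability, fits normal biology.

It won't affect your count either. Autofluorescence is much weaker in the APC channel, and your F4/80-high population is already well separated. Keep the same settings and gates, and don't try to compensate the signal away or lower the voltages to hide it. Just avoid drawing a cleanup gate on either of those channels, since it would discard the macrophages.

For the total count, consistent handling matters more. Use the same lavage volume, keep the cells cold in polypropylene tubes so they don't stick, and mix just before counting because they settle quickly. Make sure the scatter and singlet gates are generous enough to include these large cells.

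Save an unstained sample with each run as usual. If you later add a FITC or BV510 marker, judge it against macrophages in a fluorescence-minus-one control, and put anything dim in a redder channel.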